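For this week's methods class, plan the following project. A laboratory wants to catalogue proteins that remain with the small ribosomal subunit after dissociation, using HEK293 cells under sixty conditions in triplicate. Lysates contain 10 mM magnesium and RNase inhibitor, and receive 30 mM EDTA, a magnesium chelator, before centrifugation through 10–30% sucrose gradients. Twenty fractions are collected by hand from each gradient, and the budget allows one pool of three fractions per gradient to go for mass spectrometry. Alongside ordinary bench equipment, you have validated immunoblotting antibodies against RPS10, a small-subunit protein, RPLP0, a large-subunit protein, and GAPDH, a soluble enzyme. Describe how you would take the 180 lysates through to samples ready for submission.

Each result will be a protein intensity in three pooled fractions. For that to mean retention on the small subunit, the ribosomes must dissociate, the subunits must separate, and my three tubes must hold the same part of the gradient every time.

Dissociation looks safe, since 30 mM EDTA comfortably exceeds 10 mM magnesium, and I can make the gradients with EDTA and no magnesium. RNA degradation is already guarded against. Position is less certain. I know that stripping magnesium loosens both subunits and slows them, so the large one could land near where I would normally expect the small one.

I could locate them once by blotting and reuse those fraction numbers. But with hand collection, a shift of one tube replaces a third of the pool, which would look like regulated binding. Blotting everything means 3,600 lanes. It also assumes that RPS10 stays attached, whereas EDTA can release some ribosomal proteins. I don't know that it releases this one, but retention is the very thing being measured, so a protein is a poor sole guide. The RNA defines the particle, and its absorbance is quick to read.

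I would therefore start with a few gradients of spare lysate, reading absorbance at 260 nm and running extracted RNA on a gel to assign the 18S and 28S peaks. The three antibodies would show how the proteins follow those peaks and how far soluble GAPDH trails. I would adjust the spin until three fractions capture the 18S peak with little 28S or GAPDH. If RPS10 and 18S disagreed, I would follow the RNA.

Then I would run equal lysate loads in rotor-sized batches, with conditions randomized within each replicate, and collect into cold plates. An aliquot of every fraction would be read in UV-transparent plates, about forty in total. I am fairly confident in that route: pool the three fractions centered on each gradient's own small-subunit peak, precipitate the protein to remove sucrose and EDTA, digest, desalt and submit the 180 samples.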